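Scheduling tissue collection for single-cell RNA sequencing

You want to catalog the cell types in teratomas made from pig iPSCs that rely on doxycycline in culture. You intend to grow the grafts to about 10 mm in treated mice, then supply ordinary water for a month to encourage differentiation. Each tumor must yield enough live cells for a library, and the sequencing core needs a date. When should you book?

Risk: A month off doxycycline could leave too little tissue. Such tumors can start shrinking in about three days and halve in width within a week, even after seven weeks of induction. Yours may not, as this rests on anecdotal experience with one line.

Action: Establish the grafts on doxycycline and measure them every day after withdrawal. Reserve a sequencing slot for day seven, with the option of coming earlier. Postpone if the tumors are steady or enlarging. If they are shrinking, harvest and dissociate them within that first week.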